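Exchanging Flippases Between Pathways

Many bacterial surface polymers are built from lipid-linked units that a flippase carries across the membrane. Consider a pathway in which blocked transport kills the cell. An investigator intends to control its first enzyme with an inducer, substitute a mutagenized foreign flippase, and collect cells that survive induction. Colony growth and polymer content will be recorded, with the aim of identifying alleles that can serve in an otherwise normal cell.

The customary validation is a polymer assay followed by retransformation, and its weakness is that both take place under the conditions of selection. An allele can rescue reproducibly there and still fail when the first enzyme is under native control. This is true of roughly two-thirds of Cps23BJ variants selected with zinc-induced entry in serotype 2 *Streptococcus pneumoniae*. The proportion elsewhere is not established, so retesting is the default.

Nearly normal polymer output from the selection strain carrying its own flippase gives no exemption, because it does not reveal how a weak substitute will cope.

Prepare a host with native pathway entry and an inducible copy of its own flippase. Maintain induction while installing each candidate at the native flippase locus. Spot serial dilutions on the intended medium, with and without inducer, including the native and unmutated foreign flippases as controls. Candidates that need inducer are reported as rescuing only under selection conditions. For the others, remove the inducible copy to exclude leaky expression, and accept those that continue to grow and produce polymer.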